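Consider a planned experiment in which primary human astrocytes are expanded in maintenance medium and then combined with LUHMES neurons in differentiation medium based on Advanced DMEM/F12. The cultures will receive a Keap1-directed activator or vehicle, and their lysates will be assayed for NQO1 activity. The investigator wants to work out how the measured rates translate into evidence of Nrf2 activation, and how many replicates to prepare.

First measure baseline and induction in astrocytes alone, with the intended medium and maintenance medium side by side. The need for this follows from how the numbers are built.

Each lysate gives a specific activity:

A = (rate without dicoumarol − rate with dicoumarol) / protein.

In medium m, fold induction is:

F(m) = A(treated, m) / A(vehicle, m).

Vehicle scores 1 on this scale, however active it is. Yet the Advanced DMEM/F12 neuronal medium itself raises astrocyte NQO1 through Nrf2, even without neurons, cAMP or GDNF. Exposing that rise takes a second ratio:

B(m) = A(vehicle, m) / A(vehicle, maintenance).

Treated activity relative to the maintenance baseline is then B × F, and the usual analysis reports only F. In LUHMES co-cultures in this medium, expect F near 1 even with activators that work in maintenance medium. Whether the medium, the neurons or the assay's range accounts for that flat response is unresolved, so separate them as follows.

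1. Prepare astrocytes alone in maintenance medium, the intended medium, and Neurobasal with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. Allow 24 hours of pre-incubation.
2. Apply 10 nM CDDO-Me or 0.1% DMSO for 30 hours.
3. Assay 1 and 2 µg of protein, and calculate B and F at each loading.
4. If no medium shows induction, examine the compound, assay and replication. If induction appears only at 1 µg, dilute the lysates. A nonsignificant upward trend is not enough to call the response lost.
5. If induction disappears in the intended medium, choose one that preserves it. Try Neurobasal/B-27 before removing supplements or adding replicates. If induction survives, keep the intended medium.
6. Move to co-culture. If a medium supports induction in astrocytes alone but fails here, investigate the neurons' contribution.

Once the actual co-culture shows both neuronal differentiation and induction, use its effect size and variability to set the replicate number.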